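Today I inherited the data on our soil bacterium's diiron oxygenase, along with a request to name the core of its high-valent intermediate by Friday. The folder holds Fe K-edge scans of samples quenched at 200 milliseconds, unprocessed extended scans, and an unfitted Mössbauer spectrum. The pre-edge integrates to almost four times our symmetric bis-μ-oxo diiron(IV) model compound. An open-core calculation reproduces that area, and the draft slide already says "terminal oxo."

What else could produce that intensity? I need 3d–4p mixing, and two short bridge bonds on one iron would supply it. That could roughly quadruple a closed core's area, so the matching calculation decides nothing. The precedent is slim and theoretical, so I'll model that distortion in our protein.

My priority is the untouched data. I'll fit the EXAFS for iron separation: about 2.9 Å points to closed, and 3.2 Å upward to open. Then I'll fit the Mössbauer spectrum, where a lone narrow doublet would undermine the distorted alternative. The slide stays only if the open model survives both checks.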